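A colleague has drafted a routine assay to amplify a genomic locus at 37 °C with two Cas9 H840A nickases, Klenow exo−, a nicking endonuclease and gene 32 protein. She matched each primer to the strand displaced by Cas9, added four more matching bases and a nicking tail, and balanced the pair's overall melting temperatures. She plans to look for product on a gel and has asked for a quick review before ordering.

I would lengthen both primers before ordering. Her calculation assumes that every target-matching base has a partner when one primer binds the other's product. However, Cas9 seems to remain in place after nicking, and the approaching polymerase stops at it. The resulting strand is missing the sequence that the other primer's flap segment recognizes. She has counted about 16 bases that cannot pair, leaving four to do the work while gene 32 protein destabilizes them. I would expect linear copying at best.

She should first verify that her guides target opposite strands, sit 100–250 bp apart and have their PAMs on the outside. The 5′ nicking tails can stay. So can the flap complements, provided they span protospacer positions 16 through 1, numbering from the PAM-distal end. Balancing them is unnecessary, as melting temperatures of 40–56 °C serve.

The change that matters is to carry each primer onward past position 1, complementing the same strand, until those added bases alone melt above 50 °C by nearest-neighbor calculation. That typically makes 30–40 target-binding bases altogether. As a check, she should sketch each first product only as far as the other protospacer's inner edge and recalculate the duplex it forms with the returning primer.

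At the bench, she should allow guide-loaded Cas9 15 minutes with the DNA before a 90-minute amplification. I suggest 50 nM per primer, with gene 32 protein increased from 2 to 8 µM for her genomic template. Omitting Cas9 should abolish specific product. A gel may show two correct bands roughly 20 bp apart, but dimers become troublesome with little template, so she should add capture and reporter peptide nucleic acid probes for the product's interior.

The stalled polymerase is an inference, and 50 °C is a practical cutoff. Other enzymes or temperatures call for trying several overhangs, and stripping Cas9 off beforehand would void this argument.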